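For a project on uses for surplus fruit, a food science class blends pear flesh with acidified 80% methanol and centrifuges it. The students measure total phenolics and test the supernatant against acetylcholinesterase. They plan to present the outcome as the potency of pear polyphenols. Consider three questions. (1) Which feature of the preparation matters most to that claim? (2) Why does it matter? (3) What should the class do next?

(1) Solvent and centrifugation were the only cleanup, so protein may remain.

(2) Apple flesh treated this way retains thaumatin-like protein, which runs near 33 kDa. That fraction inhibits both monoamine oxidase A and acetylcholinesterase, so crude activity can overcredit polyphenols. Pear needs its own check.

(3) They should examine extract from 20–35 mg of flesh by reducing SDS-PAGE with Coomassie staining. If protein appears, they should separate it by non-denaturing gel filtration, then assay it and the phenolic pools against matched blanks, crediting polyphenols only with activity in band-free pools.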